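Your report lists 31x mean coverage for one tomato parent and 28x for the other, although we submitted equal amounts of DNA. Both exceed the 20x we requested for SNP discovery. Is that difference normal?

Yes, that is entirely normal. A difference of about 10% is well within the usual variation between libraries. Equal amounts of DNA rarely give equal read numbers, because library preparation, quantification and pooling each add a little variation.

Both parents are comfortably above your 20x target, and the gap should have a negligible effect on SNP discovery. There is no need to sequence more or downsample the deeper parent.

Go ahead and call variants on the two together. Reasonable starting filters are a depth of at least 10 reads in each parent, a maximum of about twice that parent's own mean to exclude collapsed repeats, and a genotype quality of at least 20 to 30. If the parents are inbred and you want mapping markers, keep sites where they are homozygous for different alleles.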